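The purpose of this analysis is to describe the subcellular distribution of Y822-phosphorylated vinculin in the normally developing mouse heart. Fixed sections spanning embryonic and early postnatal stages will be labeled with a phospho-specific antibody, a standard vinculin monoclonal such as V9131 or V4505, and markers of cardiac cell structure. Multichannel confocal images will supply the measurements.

Phospho-signal will be located and validated independently of total vinculin. These monoclonals label adhesions but miss the largely cytoplasmic, punctate pY822 pool, so requiring colocalization would reject most genuine staining. Epitope concealment is a possible but unconfirmed explanation. We will measure background-corrected pY822 throughout alpha-actinin-positive cells, mark junctions with N-cadherin, and divide the junctional mean by the cytoplasmic mean. Authenticity will rest on disappearance of the puncta in age-matched Y822F tissue or, less conclusively, on phosphatase sensitivity and agreement with another phospho-antibody.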